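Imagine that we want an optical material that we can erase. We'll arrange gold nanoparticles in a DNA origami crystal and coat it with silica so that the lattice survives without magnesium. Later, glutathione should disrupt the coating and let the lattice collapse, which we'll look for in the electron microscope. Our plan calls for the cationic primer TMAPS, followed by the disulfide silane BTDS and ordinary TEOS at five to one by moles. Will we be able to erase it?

Count the silicon and you would think so. BTDS carries two silicon atoms and TEOS one, so about ninety percent of what we feed in comes from the cleavable precursor. Yet on origami crystals, that mixture makes a coating that doesn't dissolve in glutathione. My own suspicion is that TEOS reacts sooner and builds most of the coating before much BTDS can join.

The change that matters is to take the TEOS out completely. Keep the primer, grow the silica from BTDS, and you get a coating that protects origami until glutathione disrupts it.

Here is where to start. Take 40 µL of crystals at 30 nM in monomers. Add 0.75 µL of TMAPS, diluted 1:9 in methanol, and shake for half an hour at 4°C. Then add 1.86 µL of undiluted BTDS, warm in steps to 21°C, and shake overnight, making 24 hours altogether.

If you want to coat the separate building blocks, be more patient. To 50 µL at 50 nM, add six TMAPS per nucleobase, then 125 BTDS per nucleobase, undiluted, and rotate for four days. The few hours that suffice with TEOS would leave them unprotected.

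Now, not every group gets the same answer with mixtures, and our lattice has gold in it, so we check for ourselves. Coat one batch with the mixture and one with BTDS alone, matching dose and time. Split each, and incubate for three hours with or without fresh 10 mM glutathione. Wash, leave everything in magnesium-free Tris-acetate-EDTA for another three hours, and image alongside uncoated crystals.

Why remove the magnesium? Plenty of silica can linger after reduction, and withdrawing magnesium shows whether it still protects. The untreated half tells you whether it protected to begin with.

For our erasable material, then, we build with BTDS alone, and let TEOS back in only if that lattice stands without glutathione and falls after it.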